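Every indirect measurement depends on some machinery to produce its signal, and your treatment may tamper with that machinery. Cell biologists count fat droplets entering lysosomes with a probe that responds to the acid inside. But forcing droplets in can weaken the acidity, so they probably undercount just where delivery is greatest. A membrane marker that ignores acidity should expose the shortfall.

The error can run upwards as well. In yeast, mating pheromone can somehow increase the amount of reporter protein per cell, regardless of promoter. Read the glow at face value and you will announce gene activation that may never have occurred. Hinder the reporting and you read low; help it and you read high.

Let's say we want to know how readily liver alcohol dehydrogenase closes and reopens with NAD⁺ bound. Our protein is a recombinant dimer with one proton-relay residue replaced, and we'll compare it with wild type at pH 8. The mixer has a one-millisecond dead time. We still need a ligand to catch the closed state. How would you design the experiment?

Ask what the catching involves. The usual choice, pyrazole, needs to lose a proton after binding, as the droplet probe needs acid and the yeast reporter needs protein production. Our treatment, the mutation, damages proton transfer. We should therefore expect to read low, and might wrongly decide that the mutant can barely close.

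You can't escape by adding more trap, because the step that has become limiting is first-order within the bound complex. Choose a fast trap. Mix about 2 micromolar sites with 0.05 to 1 millimolar NAD⁺ and 4 to 30 millimolar trifluoroethanol, and follow the protein's tryptophan quenching. Since trifluoroethanol also deprotonates, compare it with caprate, already an anion, as well as pyrazole, and do the same for wild type. Fit closing and reopening globally from the fastest trap. Those steps precede trapping, so throw out any model that needs very different values for different traps.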